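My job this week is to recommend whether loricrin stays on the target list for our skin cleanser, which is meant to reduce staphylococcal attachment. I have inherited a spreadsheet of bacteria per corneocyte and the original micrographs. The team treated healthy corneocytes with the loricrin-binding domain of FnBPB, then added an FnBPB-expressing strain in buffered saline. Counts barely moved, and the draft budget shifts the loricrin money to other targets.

Before any money moves, I need the experiment repeated with the ClfB domain, which covers loricrin using a different protein. FnBPB helps bacteria stick together, so its domain may have hidden loricrin while anchoring bacteria through their own FnBPB. Even without added zinc, a useful target could then look worthless.

I will request split samples from at least three donors, treated with buffer or 6 µM ClfB, FnBPB or nonbinding ClfA domain, then washed. The strain must lack redundant adhesins, and an FnBPB-negative control will give background. From ten or more coded cells per condition, I want each donor's 100 × treated mean / buffer mean and the share of bacteria in aggregates. Meanwhile, I can inspect the old micrographs for clumps.

If ClfB inhibits and ClfA does not, loricrin stays as a candidate, although ClfB binds other skin proteins too. If active, titrated ClfB does nothing, cutting the funding becomes defensible. I will describe bridging as unconfirmed unless immobilised FnBPB domain selectively captures FnBPB-positive bacteria.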